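Growth inhibition assays are meant to rank vaccines by how well the antibodies they raise suppress a parasite. But rabbit cohorts given an identical vaccine can differ in antibody potency, for reasons unknown. An archived cohort may retest consistently and still be a misleading benchmark.

Ocean ecologists, meanwhile, infer how plankton feed by matching RNA to a database. Swapping databases can erase an apparent seasonal change, probably because each misses different genes, and resampling the reads gives no warning. In both fields, repetition leaves the influential ingredient untouched.

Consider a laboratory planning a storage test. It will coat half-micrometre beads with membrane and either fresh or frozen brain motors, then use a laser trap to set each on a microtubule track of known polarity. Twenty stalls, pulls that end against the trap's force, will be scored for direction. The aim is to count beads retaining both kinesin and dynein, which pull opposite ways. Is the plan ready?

The untouched ingredient here is how the bead sits, the counterpart of the cohort or database. Just a small patch can reach the track, and the bead is probably kept from rolling. Even fresh beads will seldom show both motors, so damage from freezing could go unnoticed.

The plan needs another step, because twenty pulls one way identify only the motors engaged in that orientation. After several stalls, lift the bead, switch off the laser briefly so it tumbles, and retest it on the same track. Score both motors when it has clearly stalled each way. Count placements as the independent trials, allowing six active ones when the directions are equally common and fourteen when they split four to one.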